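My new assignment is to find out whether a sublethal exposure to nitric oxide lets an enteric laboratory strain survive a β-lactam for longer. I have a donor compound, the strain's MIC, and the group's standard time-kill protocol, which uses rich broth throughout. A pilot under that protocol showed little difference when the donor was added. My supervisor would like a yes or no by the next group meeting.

Before I answer no, I need to think about what would have to happen for the answer to be yes. NO blocks terminal oxidases, proton motive force falls, and killing that depends on that force slows. Rich broth may break the middle link, because the cells can apparently fall back on fermentation or alternative electron acceptors. Even a generous dose or a drop in oxygen use would not prove that their membranes had lost energy.

So the medium is the first thing I will vary. I will raise and treat cells in broth and in minimal salts with 0.4% glucose, holding doses, density and aeration constant. They must be exponential, or the drug may barely kill them.

Each medium needs an untreated culture, each agent separately, and the two together. From S = final CFU / initial CFU, I get protection = log10(S together / S drug alone). I will trust that figure only where the drug alone kills substantially.

Next I need proof that draining the membrane can protect this strain. I will include about 50 µM CCCP with and without drug, tuning both uncoupler and donor to be harmless to viability. Bactericidal NO would be a different experiment, with possible synergy.

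Then I want to see the potential itself. After roughly 15 minutes of NO, cells go into buffer with 1 µM DiSC3(5), plus amino acids if they came from broth or glucose otherwise. Untreated and depolarized references for each will show whether the fluorescence gain is large or merely partial.

If minimal medium gives more depolarization and more protection, my answer is that tolerance depends on the medium. If nothing but CCCP protects, I will investigate dose, donor lifetime and detoxification. If strongly depolarized cells stay that way and still die, I will doubt the mechanism.

This reasoning has thin support, limited to imipenem, and the dye misses the pH gradient. I will record growth, acknowledge that NO exposure may differ, and put the medium in every conclusion.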